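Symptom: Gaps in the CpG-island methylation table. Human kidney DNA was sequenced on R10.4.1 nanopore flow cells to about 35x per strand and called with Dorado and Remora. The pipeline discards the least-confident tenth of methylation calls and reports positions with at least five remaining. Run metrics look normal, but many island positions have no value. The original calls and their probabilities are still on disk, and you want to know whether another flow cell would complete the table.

Likely cause: Low-confidence calls cluster at particular sites, probably because the caller finds those sites ambiguous in nearly every read. Randomly thinning a Poisson or negative binomial coverage model predicts under 1% extra loss at this depth. In a pipeline like yours, allow for about 10% of island sites, even though mean coverage barely moves. Another flow cell may rescue few of them.

What to do:

1. Fix one confidence threshold for the whole genome. At every site, record total calls N and passing calls V, treating strands as the final analysis will.
2. Group sites into islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6.
3. In each group, calculate filter dropout as count(N ≥ 5 and V < 5) divided by all sites in the group. Report sites with N < 5 separately. This is the deciding step, because it separates filter losses from a shortage of reads.
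4. Base power calculations on the observed distribution of V in your target regions.
5. Flag surviving sites where (N − V)/N exceeds the genome-wide discard fraction, here 0.10. Many will exceed it by chance, but the group can be less reliable, so repeat the analysis without them.
6. If the losses matter, try a looser threshold or another caller. Do not assume that switching the filter off is safe.
7. Where bisulfite data exist, check lost, flagged and unflagged sites separately. Comparing only shared sites hides the gaps. Unmethylated sites appear to be lost more often, so averages over survivors may run high.

Limits: The 10% allowance rests on thin evidence. Remeasure it for your caller model and chemistry, or if you pool strands. Use random thinning only if per-site failure counts look binomial.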